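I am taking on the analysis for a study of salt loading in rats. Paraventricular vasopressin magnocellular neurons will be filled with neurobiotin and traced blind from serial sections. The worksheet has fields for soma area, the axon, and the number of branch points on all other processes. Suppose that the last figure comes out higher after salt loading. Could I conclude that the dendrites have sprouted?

"All other processes" is a leftover category, and I would be giving it a biological name. A change in such a category can come from anything that has fallen into it. Blinding cannot help, since every observer follows the same sorting rule.

The worksheet has room for one axon, whereas these neurons can give off two to four axon-like processes from the soma and proximal dendrites. Some branch profusely, so even one could add many supposed dendritic branch points. A rise could reflect dendritic growth, axonal growth or just better filling of fine axons. I don't know whether salt loading affects those processes, so I cannot assume that the error cancels between groups. The result alone would not establish sprouting.

I need to redesign the sheet so that each process is named from its full course. It will have separate rows for dendrites, main axons, collaterals, independent axon-like processes and short ambiguous beaded ones. An independent process counts as axon-like if it contains vesicular glutamate transporter 2, travels far at constant diameter or branches extensively into thin beaded strings. Apparent endings at myelinated tracts require a search beyond them. I will claim increased dendritic branching only if it holds both with and without the ambiguous processes.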